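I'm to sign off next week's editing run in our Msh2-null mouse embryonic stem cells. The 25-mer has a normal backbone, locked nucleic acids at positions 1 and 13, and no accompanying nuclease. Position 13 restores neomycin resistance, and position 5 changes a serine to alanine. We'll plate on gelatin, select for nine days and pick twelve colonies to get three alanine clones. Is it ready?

What bothers me is the unguarded stretch between the change we select and the change we want. A strand can be secure at its end and still be cut in the middle, and then only the selected fragment has to reach the genome.

The locked base at position 1 should give us more colonies, but it hardly affects how many keep position 5. That part of the arm is usually removed, probably by an endonuclease. At roughly one in ten, my twelve picks would give about one alanine clone, and I'd learn that only after weeks of culture.

So it isn't ready. I'll reorder with the three linkages just 3′ of the alanine change, 5–6, 6–7 and 7–8, as phosphorothioates. I must write those numbers on the form, since putting them at the 5′ end would achieve nothing. Position 5 stays ordinary DNA and 13 stays locked. I'll run the existing oligo alongside, and plate extra cells because a 5′ mismatch lowers yield. Twelve picks should then be ample, though I'll keep spares until I've seen our own retention.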